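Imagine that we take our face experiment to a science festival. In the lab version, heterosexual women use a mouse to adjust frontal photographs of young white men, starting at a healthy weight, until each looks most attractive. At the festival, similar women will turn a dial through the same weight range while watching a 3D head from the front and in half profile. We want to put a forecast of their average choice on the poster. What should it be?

Look at what is on the screen. Women slim frontal photographs of such men from BMI 22, but with two-view 3D they settle about 1.4 units higher, near the starting weight. Swapping one similar audience for another barely registers beside that. Copying the lab mean ignores the larger change, and adding 1.4 should bring us closer. Before printing, then, we have volunteers adjust the same men on both setups, in random order, and average each person's difference to check that allowance. The number we put on the poster is their mean from the 3D setup.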